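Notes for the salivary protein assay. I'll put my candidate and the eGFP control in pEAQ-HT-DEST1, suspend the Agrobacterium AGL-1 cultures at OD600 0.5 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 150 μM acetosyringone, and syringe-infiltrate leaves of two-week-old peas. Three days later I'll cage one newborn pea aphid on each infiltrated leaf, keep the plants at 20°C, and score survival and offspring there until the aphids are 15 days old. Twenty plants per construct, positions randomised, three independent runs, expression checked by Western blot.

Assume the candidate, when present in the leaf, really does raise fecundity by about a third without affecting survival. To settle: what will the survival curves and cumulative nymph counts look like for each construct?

Try putting the aphid and the leaf on the same calendar. At 20°C, a newborn pea aphid starts reproducing at roughly eight to ten days old. All your nymphs will therefore arrive about 11 to 18 days after infiltration, whereas transient expression is usually strongest in the first week or so.

The main risk is the condition of the leaf by then. AGL-1 is an aggressive strain, and pea tissue loaded with it at OD600 0.5 is likely to yellow and deteriorate during the second week, although the timing depends on cultivar. The eGFP leaves will suffer too, but that doesn't rescue the comparison. A caged aphid cannot leave a failing leaf, so food supply becomes the limit on both survival and reproduction.

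Loss of the protein compounds this. The P19 suppressor in pEAQ prolongs expression but cannot sustain it in senescing tissue. Exposure as a nymph might carry over into some extra offspring, since embryos develop before adulthood, but I wouldn't expect the full benefit. An early Western would miss this decline.

I expect the two survival curves to overlap, staying high for about the first week and then falling together as the leaves deteriorate. Cumulative nymph counts should stay at zero until about age eight to ten days, then rise weakly and flatten in both groups. Any candidate advantage will probably be smaller and less consistent than the true one-third, so you could miss a real effect.

Move the aphids at about seven days old to fresh plants infiltrated three days earlier with the same construct, and again at about 11 to 12 days if needed. Check leaf condition and protein at the end of each feeding period. You should then see high survival in both groups and a candidate nymph curve about a third steeper.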